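Anyone recording from cultured neurons might expect the first minutes to show the cells at their most natural. In fact, bringing up and sealing the glass pipette sets off a calcium wave, and neighbours that respond fire more readily. The change fades within five to ten minutes.

More generally, setting up a measurement can put cells into a passing state that is mistaken for their usual one.

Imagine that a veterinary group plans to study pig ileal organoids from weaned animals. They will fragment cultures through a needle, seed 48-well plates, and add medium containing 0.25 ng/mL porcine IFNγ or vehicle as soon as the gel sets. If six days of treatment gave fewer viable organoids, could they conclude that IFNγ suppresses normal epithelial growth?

This test also begins just after mechanical force, when cells may respond atypically.

| Role | Neurons | Organoids |
|---|---|---|
| Disturbance | Pipette sealing | Fragmentation |
| Temporary state | Raised excitability | Possible cytokine sensitivity |
| Misreading | Naturally high firing | Inhibition of normal growth |

The match is one of timing and implies no common mechanism. It suggests that low counts could reflect the loss of injured fragments, overstating inhibition. Vehicle wells cannot reveal an interaction between injury and cytokine.

In mouse small-intestinal organoids, even 0.25 ng/mL IFNγ reduces establishment directly after disruption, but not following 90 minutes of recovery. Whether pig cultures behave alike needs checking. The group should compare immediate treatment with treatment after 90 minutes and 24 hours in cytokine-free medium, each against vehicle. If injury is responsible, sufficient delay should remove the loss. They should then judge growth by the area of recovered organoids, exposed for only about four days, because five can deplete stem cells in mouse cultures.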